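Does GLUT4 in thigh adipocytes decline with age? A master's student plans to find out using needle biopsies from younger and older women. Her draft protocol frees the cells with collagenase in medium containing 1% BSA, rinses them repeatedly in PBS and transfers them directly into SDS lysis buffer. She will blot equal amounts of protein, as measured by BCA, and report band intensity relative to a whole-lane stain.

**Why might her ratios mislead despite the rinses?**

BSA lingers after washing. It inflates measured protein, making GLUT4 look scarcer, and can produce a false band just above it.

**What should she change?**

She should digest and rinse without any BSA. Her cells are lysed immediately, so she can prevent contamination at its source.

**Will that cost her cells?**

Probably not noticeably, but little evidence exists. She should halve one biopsy, digest only one half with BSA, and compare cell recovery and anti-BSA blots.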